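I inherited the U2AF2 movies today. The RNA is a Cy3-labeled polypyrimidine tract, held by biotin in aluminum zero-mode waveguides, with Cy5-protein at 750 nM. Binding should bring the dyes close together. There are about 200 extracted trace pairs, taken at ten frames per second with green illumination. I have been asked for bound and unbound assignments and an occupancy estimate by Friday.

That much labeled protein beside waveguide surfaces makes me expect sticking, which adds acceptor signal even under green light alone. I'll look for a wandering acceptor over a flat donor.

Aluminum quenches Cy5, so real binding may only reach an efficiency of 0.5–0.6. Stray signal around 40% of the unbound donor intensity would then cross a midpoint cutoff and inflate my occupancy. A hidden Markov model on efficiency would be fooled too.

I need to insist that the donor falls. After correcting background and bleed-through, I'll cut out blinks and bleaching, where the donor sinks to background. Each RNA gets its own D0, the median of its upper donor plateau. Then I'll combine acceptor A and donor D as M = A × (D − D0)², which stays near zero for sticking alone.

Illumination varies between wells, so each trace also gets its own threshold. I'll start at one eighth to one quarter of its bound M, provided that clears the noise. Occupancy is the fraction of retained frames above it. This approach has little validation, so I'll inspect the waviest traces for opposing steps at every event boundary.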